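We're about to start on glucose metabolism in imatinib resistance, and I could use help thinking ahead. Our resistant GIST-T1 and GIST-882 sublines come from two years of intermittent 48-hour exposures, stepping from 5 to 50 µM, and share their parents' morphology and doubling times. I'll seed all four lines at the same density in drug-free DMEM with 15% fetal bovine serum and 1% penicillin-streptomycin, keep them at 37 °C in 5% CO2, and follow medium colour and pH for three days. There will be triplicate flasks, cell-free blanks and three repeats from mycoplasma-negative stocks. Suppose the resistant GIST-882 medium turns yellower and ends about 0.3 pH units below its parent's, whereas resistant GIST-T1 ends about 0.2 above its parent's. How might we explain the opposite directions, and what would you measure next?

The matched doubling times matter most here, because medium pH reflects both how many cells there are and how much acid each releases. Could unequal numbers by day 3 explain your result? Over roughly two doublings, even an unnoticed 10% difference in growth rate would change final counts by only about 15%, and cumulative acid output by less. At fixed CO2, a gap of 0.3 pH units means about half as much bicarbonate remains, and 0.2 units means about a 1.6-fold difference. In well-buffered DMEM, that takes many millimoles of acid per litre, well beyond what such a small growth mismatch would supply.

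I would therefore read the shifts as changes in acid output per cell. Resistant GIST-882 has probably become more glycolytic and exports more lactate, while resistant GIST-T1 probably uses less glucose or oxidises more of its pyruvate. Opposite directions are plausible because the lines have different KIT mutations and genetic backgrounds, and were selected independently. The pH alone doesn't establish that either change causes resistance.

Next, measure glucose consumption and lactate release against your blanks, expressed per cell as usual, followed by oxygen consumption and extracellular acidification rates. I'd expect higher lactate release in resistant GIST-882 and lower release in resistant GIST-T1, with respiration showing whether the latter compensates oxidatively. Then compare sensitivity to 2-deoxyglucose and a respiratory inhibitor, with and without imatinib, to see whether either subline depends on its altered metabolism.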